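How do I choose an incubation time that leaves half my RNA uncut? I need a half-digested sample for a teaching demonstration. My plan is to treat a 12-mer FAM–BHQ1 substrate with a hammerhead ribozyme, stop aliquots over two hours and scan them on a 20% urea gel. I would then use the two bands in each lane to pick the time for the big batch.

Measure the product-to-intact brightness ratio, f, on that gel, and multiply each intact intensity by it. Intact FAM–BHQ1 RNA can be over half as bright as its product there, so raw band fractions would make you stop early, while assuming strong quenching would make you stop late.

Load equal amounts from time zero through the plateau, scan unstained in the linear range and subtract background. Divide the final product intensity by the drop in intact intensity to get f. With product intensity P and intact intensity S, choose the time when P/(P + f × S) reaches 0.5.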